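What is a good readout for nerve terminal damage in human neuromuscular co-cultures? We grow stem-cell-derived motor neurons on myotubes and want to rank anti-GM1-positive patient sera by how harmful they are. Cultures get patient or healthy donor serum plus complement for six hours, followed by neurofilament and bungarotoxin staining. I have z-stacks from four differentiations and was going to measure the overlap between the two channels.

Rank the sera by the percentage of terminals that keep continuous, well-defined branches. Within hours of complement attack, neurofilament can separate into pieces that sit over the receptor cluster and stain well. Overlap treats those pieces as healthy nerve, so a damaging serum could appear harmless.

Support for this comes from limited work in mouse diaphragm, so first compare a few injured and control wells. If the stain simply vanishes, overlap will do. If pieces remain, save example images and settle your definitions.

Then hide the serum identities and select at least 100 receptor clusters per serum in each differentiation, viewing bungarotoxin only. Scroll through each stack and label the terminal normal if unbroken, fragmented if in disconnected pieces of any brightness, or absent if at background. Compute 100 × normal / (normal + fragmented + absent), with differentiations as replicates, and present all three fractions.

Many clusters in culture are never innervated, so judge each serum against healthy donor wells from the same differentiation. Fragmentation shows cytoskeletal injury, but it cannot tell you whether the connection is permanently lost.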